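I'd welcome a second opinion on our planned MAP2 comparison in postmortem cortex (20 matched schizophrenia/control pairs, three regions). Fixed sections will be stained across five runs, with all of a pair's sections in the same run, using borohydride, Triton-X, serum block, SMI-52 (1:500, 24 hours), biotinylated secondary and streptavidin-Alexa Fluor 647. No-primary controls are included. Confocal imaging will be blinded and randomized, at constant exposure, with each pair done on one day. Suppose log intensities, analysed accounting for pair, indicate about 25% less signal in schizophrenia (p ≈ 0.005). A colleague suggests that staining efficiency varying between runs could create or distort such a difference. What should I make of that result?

Immunofluorescence intensity is roughly the amount of accessible epitope multiplied by an efficiency factor, which reflects antibody binding, biotin-streptavidin amplification and detection. That factor does vary between runs, sometimes substantially, as dilutions, temperature and washing differ. However, sections processed together share it. On a log scale it becomes an additive constant, which disappears when you subtract one member of a pair from the other.

That is just what your design and analysis do. Suppose a strong run gives a control 1,000 units and its matched case 750. A run half as efficient would give 500 and 375, and the deficit is 25% in both. Imaging each pair on one day cancels day-to-day changes in laser output in the same way.

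For run variation to create the difference, cases would have to be concentrated in weaker runs, which cannot happen when every run contains complete pairs. To distort it appreciably, a run would have to be so weak that background dominated, or so bright that the detector saturated. Either would be evident from your images and no-primary controls, and would tend to shrink the difference. Remaining section-to-section variation has no reason to follow diagnosis, and is already part of the scatter behind your p value.

I would therefore take the result as good evidence that MAP2 immunoreactivity, as detected by SMI-52, is about a quarter lower in the sampled cortex of your schizophrenia cases than in their matched controls. Report the back-transformed case-to-control ratio, about 0.75, with its confidence interval, and state that pairs were stained and imaged together. No further correction for staining run is needed.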